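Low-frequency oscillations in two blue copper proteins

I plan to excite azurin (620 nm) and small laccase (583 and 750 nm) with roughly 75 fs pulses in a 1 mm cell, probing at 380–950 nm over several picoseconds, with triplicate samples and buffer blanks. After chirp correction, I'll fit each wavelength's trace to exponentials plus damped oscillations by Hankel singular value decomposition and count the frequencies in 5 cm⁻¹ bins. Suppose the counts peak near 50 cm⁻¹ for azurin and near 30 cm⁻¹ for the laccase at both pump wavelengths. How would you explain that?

A pulse much shorter than a vibrational period sets molecules vibrating in step along any coordinate that the electronic transition displaces. Your pumps excite the type 1 copper site, mainly through cysteine-to-copper charge transfer at 583 and 620 nm, and with more ligand-field character at 750 nm. The sudden change in bonding, followed by relaxation within a few hundred femtoseconds, pushes on the copper, its ligands and the attached protein. Their motion then modulates the absorption.

Frequencies of 50 and 30 cm⁻¹ correspond to periods of about 0.67 and 1.1 ps, so 75 fs pulses easily drive them, and your window spans a few cycles of each. The decomposition can mistake noise or nonexponential relaxation for a slow oscillation, but noise tends to scatter across bins, and relaxation gives components that die before completing a cycle. Your fitted damping times will identify those, while the blanks cover signals from the buffer and cell.

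The most likely explanation is therefore that the two copper sites couple to different collective motions of their surroundings, with a softer or heavier motion in the laccase. Both frequencies are far below the Cu–S stretch near 400 cm⁻¹ and suit deformations involving the ligands and nearby backbone. Finding 30 cm⁻¹ with both pumps suggests that both transitions drive the same motion, either directly or through rapid relaxation to a common state.

Since frequency scales as the square root of stiffness over mass, the laccase mode would have roughly 0.36 times the effective stiffness, 2.8 times the moving mass, or some combination. A stiffer site in azurin is plausible, given its tight hydrogen-bond network and additional axial carbonyl contact, although the frequencies alone cannot identify the responsible atoms.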